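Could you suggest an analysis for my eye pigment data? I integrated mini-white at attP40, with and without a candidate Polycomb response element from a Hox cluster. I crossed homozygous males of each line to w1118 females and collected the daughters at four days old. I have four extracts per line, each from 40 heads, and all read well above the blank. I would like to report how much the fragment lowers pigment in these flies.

Most people would start by dividing the empty reporter's pigment by the test line's, and that is the right calculation here.

It would take more work if you were comparing one copy with two. Mini-white alone can give far more than double the pigment in homozygotes, depending on the site, so a test line's heterozygote/homozygote ratio has to be divided by the empty reporter's. However, your mothers were w1118, so every daughter has a single, unpaired insertion. There is no change in zygosity to correct for.

1. Subtract the blank from each reading.
2. Average the four extracts for each line.
3. Calculate the repression index as mean control pigment divided by mean test pigment.
4. Carry the uncertainty of both means into the ratio, treating each extract as one replicate.

Report both means and the index. A value clearly above 1 indicates repression, and one clearly below 1 indicates activation. Describe the result as the fragment's effect on adult eye pigment in heterozygotes at attP40, since other sites may behave differently.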